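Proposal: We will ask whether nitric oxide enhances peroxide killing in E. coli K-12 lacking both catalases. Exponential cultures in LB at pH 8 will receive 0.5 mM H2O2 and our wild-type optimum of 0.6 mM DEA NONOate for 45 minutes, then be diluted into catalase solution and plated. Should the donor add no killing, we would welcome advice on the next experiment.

Review: Peroxide carried onto the plates would be the usual objection, but your catalase quench deals with it. My concern is a dose optimised while the main target was still present. An optimum balances all of an agent's effects, and removing the largest can leave the others offsetting each other.

Here, 0.6 mM excels in wild type mainly because it inhibits catalase. The respiratory block, which promotes iron reduction and hence peroxide damage, is already complete near 0.03 mM. The surplus protects, possibly by binding iron, so you would probably see little sensitization and overlook a real pathway.

The next experiment should use less donor, beginning with 0.06 mM and 0.5 mM H2O2, even if that dose is weaker in wild type. Then cross 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM H2O2. Report no further detectable target only if sensitization is absent throughout.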